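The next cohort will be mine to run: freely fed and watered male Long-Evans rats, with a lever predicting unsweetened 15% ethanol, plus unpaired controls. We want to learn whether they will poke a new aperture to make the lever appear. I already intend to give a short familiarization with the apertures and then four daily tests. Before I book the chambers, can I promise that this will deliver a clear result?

No, I can't. Even the combined result may fall short of significance. The first day can miss the preference despite familiarization. It turns up only in rats that sign-track, meaning that they engage the lever during training, and only in some later sessions, which I can't pick in advance.

Nor do all labs see the same thing, since one session commonly suffices with food. I'll check our pattern by plotting daily active-minus-inactive scores with confidence intervals for each group, and for sign-trackers alone. I'm booking all four days and writing down my comparisons and multiple-test correction first.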